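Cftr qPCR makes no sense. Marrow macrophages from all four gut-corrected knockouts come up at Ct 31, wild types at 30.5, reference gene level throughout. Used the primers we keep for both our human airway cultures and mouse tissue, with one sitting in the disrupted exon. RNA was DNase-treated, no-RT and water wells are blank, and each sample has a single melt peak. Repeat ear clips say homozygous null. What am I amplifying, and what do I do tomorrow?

You're most likely amplifying the human CFTR transgene. The usual gut-corrected line carries human CFTR cDNA under the FABP promoter, so the disrupted mouse exon has an intact counterpart that your dual-species primers recognize. Despite that intestinal promoter, its marrow macrophages express the transgene at roughly wild-type Cftr levels, which fits your Cts.

Tomorrow, send the knockout and wild-type products for Sanger sequencing, in both directions because they're short. Align your primers to both species and the targeted allele while you wait.

- Human sequence means transgene expression or, less likely given your blanks, airway RNA carryover. Fresh macrophage RNA prepared with clean reagents away from the human work will separate them.
- Mouse Cftr suggests a residual mutant transcript, since an insertion can leave your primer site intact. Redesign so the amplicon spans the disruption.
- An unrelated sequence means mispriming, which can still give one melt peak, and calls for new primers.

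Also order a mouse-specific assay across the disruption and a human-specific one, ideally both probe-based. Validate them on wild-type intestine and human airway cDNA. Gut-corrected knockout ileum should be positive only for human. Check whether your wild types carry the transgene too.

If the product is human, describe these cells as lacking mouse Cftr but expressing human CFTR. RNA alone doesn't establish a working channel, but normal responses in them can't show that CFTR is dispensable. Fresh stock is unlikely to help, so repeat key experiments in transgene-free nulls or floxed Cftr with LysM-Cre, verifying the loss in the macrophages themselves.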